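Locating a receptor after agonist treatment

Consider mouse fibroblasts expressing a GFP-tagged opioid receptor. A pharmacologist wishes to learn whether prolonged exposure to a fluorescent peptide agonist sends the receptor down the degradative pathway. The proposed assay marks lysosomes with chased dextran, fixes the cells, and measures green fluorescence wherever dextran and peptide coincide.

Darkness at those sites proves neither recycling nor degradation. In antibody-treated HMEC-1 cells, FcRn-EGFP can be invisible in fixed, dextran-marked lysosomes yet visible in LAMP-1 compartments after permeabilization. Allow for the same possibility in fibroblasts.

Use 3.4% paraformaldehyde (15 minutes), then 0.25 mg/mL saponin in neutral PBS (20 minutes), both at room temperature. Label with 10 μg/mL anti-LAMP-1 and a fluorescent secondary, the latter in the same saponin solution. Image at neutral pH beside agonist-free and untransfected controls, and score receptor arrival in "late endosomes/lysosomes".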